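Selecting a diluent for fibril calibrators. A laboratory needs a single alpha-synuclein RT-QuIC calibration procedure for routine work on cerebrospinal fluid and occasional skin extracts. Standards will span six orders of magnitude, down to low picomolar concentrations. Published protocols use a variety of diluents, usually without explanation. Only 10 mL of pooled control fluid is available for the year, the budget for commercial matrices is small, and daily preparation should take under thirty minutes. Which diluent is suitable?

I would use PBS with a little carrier protein, starting at 0.1 mg/mL BSA, and save the pooled CSF for matrix calibration and controls. PBS with BSA is cheap and limits adsorption, which matters most at picomolar concentrations. Albumin can slow amplification, so keep its concentration and lot constant.

1. Filter a batch of diluent, confirm that it stays negative unseeded, and freeze it in daily portions.
2. Thaw a single-use aliquot of concentrated fibrils and make six tenfold steps, such as 20 µL into 180 µL, in low-binding tubes with fresh tips. This takes about fifteen minutes. Prepare them fresh, since freezing dilute fibrils, at least in water, can shorten lags.
3. Confirm the pool is seed-negative, then spend about 3 mL comparing curves in CSF and diluent over three runs. CSF can speed or inhibit seeding, depending on the assay. Parallel curves permit a fixed correction to the pool, whereas different slopes do not.
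4. Spike one dose into several donors' seed-negative CSF, using leftover samples. Lags can differ by hours between donors, which pooling hides.
5. Aliquot the remaining pool for negative and spiked controls. At 15 µL per well, four wells per plate will last roughly 100 plates.
6. Check skin separately by spiking negative extract at two dilutions, since a CSF correction won't transfer.

If BSA delays or erratically triggers reactions, try PBS with N-2 supplement, commonly used for tissue dilutions. If the curves aren't parallel, dilute in buffer and make only the final step in pooled CSF, which is preferable whenever small sample volumes or infrequent runs make it affordable. Avoid plain water or unsupplemented buffer for the lowest standards, and report results as approximate fibril equivalents, since donors' CSF varies and patient seeds amplify differently.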